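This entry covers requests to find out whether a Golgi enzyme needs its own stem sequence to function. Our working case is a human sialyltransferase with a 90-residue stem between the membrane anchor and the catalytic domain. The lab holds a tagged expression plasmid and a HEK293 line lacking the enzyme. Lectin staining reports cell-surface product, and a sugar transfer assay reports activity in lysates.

1. **Predict the stem's secondary structure.** Helix spans about 1.5 Å per residue and extended chain about 3.5 Å. Replacing a helix residue for residue with a flexible chain therefore does not control for length.

2. **Order at least three glycine-serine linkers together.** Include a minimal one, one near the native count and one at 50–60% of it. Never drop the intermediate for a mostly helical stem, because it can retain activity when both extremes lose it. Another estimate is (1.5 × helical residues ÷ 3.5) + nonhelical residues. If 70 of our 90 residues are helical, this gives 50, so order 5, 50 and 90. This untested rule matches only maximum reach and may not suit disordered stems or those with folded domains.

3. **Transfect the knockout line with each construct and with wild type.** Record lectin staining and lysate activity divided by enzyme abundance. Count cleaved bands likely to hold the entire catalytic domain, since they can contribute activity.

4. **Co-stain for the endoplasmic reticulum and Golgi.** Poor activity with reticulum retention points to a folding or transport defect, which a different length might relieve.

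5. **Base the verdict on the best linker.** One complete rescue establishes that activity does not need the native sequence under the conditions used. One failure says little, because that linker may be too short or too long. Record the expression system, as rescue may weaken at endogenous levels.

6. **If nothing rescues, order lengths flanking the best.** Cross-check with single-helix deletions and a soluble stemless form, which may work even when the anchored stemless form does not.

7. **Assess stability and assembly separately.** Use a cycloheximide chase and co-immunoprecipitation of copies bearing different tags. A fully active variant can still turn over much faster or associate poorly.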